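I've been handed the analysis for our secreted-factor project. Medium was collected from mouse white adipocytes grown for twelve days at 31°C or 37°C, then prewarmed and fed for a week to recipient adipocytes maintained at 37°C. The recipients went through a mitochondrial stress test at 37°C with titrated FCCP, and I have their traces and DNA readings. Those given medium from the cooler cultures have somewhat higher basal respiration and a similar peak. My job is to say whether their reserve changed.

I'll compare spare capacity directly between the two recipient groups, using the 37°C run I already have. For each well, I'll take the rate left after rotenone and antimycin away from both the starting rate and the FCCP peak, divide by DNA, and then calculate maximal minus basal.

The mention of 31°C did make me pause. When adipocytes have themselves spent days adapting to that temperature, measuring them at 37°C can obscure a higher maximum while leaving their raised basal rate in plain view. Had I been given traces from the donors, I would want both groups measured at 31°C before saying anything about reserve.

But the cells in these wells lived at 37°C and were measured at 37°C. Only the medium came from the cool incubator, so I have no reason to request a second assay temperature.

I'll treat independent cultures as replicates and give confidence intervals. If the difference holds up, I'll write that the medium raised basal respiration and narrowed the reserve, with no detectable change in the maximum.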